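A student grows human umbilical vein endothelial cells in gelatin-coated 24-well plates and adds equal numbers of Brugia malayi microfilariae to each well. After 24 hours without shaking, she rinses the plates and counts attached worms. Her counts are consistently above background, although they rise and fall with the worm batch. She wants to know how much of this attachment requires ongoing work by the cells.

The usual approach compares fixed with live cells, which changes surface and activity together. To see why that fails, model the live count as L = B × A, where B is the batch's passive binding and A is the multiplier due to activity.

Fixation removes A but introduces a surface factor S. Thus F = B × S, and F/L = S/A. This ratio can exceed ten, yet cannot isolate A.

Unfixed, inactive cells ideally give Z = B, so Z/L = 1/A. To approximate them, apply the lowest inactivating sodium azide dose for two hours at 37°C and wash five times with warm PBS. Recovery would push Z/L toward one regardless of A, so verify inactivity after washing and at 24 hours. Cancelling B also requires matched serum, confluent cells, motile worms and low cell-free binding.

With d = ln(Z/L) from each of n independent experiments, the 90% interval is exp[mean(d) ± t × SD(d)/√n], using n − 1 degrees of freedom. Containment within a preset margin supports the expected A ≈ 1. Findings differ among laboratories, so check S separately as F/Z.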